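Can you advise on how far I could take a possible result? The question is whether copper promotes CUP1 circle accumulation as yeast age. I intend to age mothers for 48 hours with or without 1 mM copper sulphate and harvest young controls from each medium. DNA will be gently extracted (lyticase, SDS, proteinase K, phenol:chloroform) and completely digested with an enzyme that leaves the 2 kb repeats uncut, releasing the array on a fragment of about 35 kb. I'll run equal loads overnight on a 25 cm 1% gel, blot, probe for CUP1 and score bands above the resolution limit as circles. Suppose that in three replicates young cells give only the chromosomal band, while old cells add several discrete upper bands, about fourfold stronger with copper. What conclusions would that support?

CUP1 DNA starts either in the chromosomal array or in excised copies. Gentle lysis and protein digestion recover both, and the restriction enzyme trims the array to about 35 kb while sparing circles made solely of repeats. On a 1% gel, long linear molecules bunch at the resolution limit, whereas large circles, especially nicked ones, can run behind it.

The first concern is whether chromosomal DNA could produce the upper bands. Longer linear fragments, including expanded arrays, would still run at the limit. Trapped DNA would stay in the well or trail from it, and branched intermediates would mostly smear. An artefact would have to give several reproducible, discrete bands after complete digestion, yet be absent from equally loaded young samples. Circles containing different numbers of repeats are much the likelier explanation. Survival after exonuclease V treatment, with loss of the chromosomal band, would confirm it.

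Some circles will escape the score. Monomers and small multimers run ahead of the limit, and broken circles join the linear DNA. For this to create the copper effect, copper would have to shift the scored fraction fourfold through size or nicking alone. That is unlikely with washed cells extracted identically, particularly if the same bands strengthen together, but the number strictly applies to the slow species.

The last concern is what the signal is compared against. Old cells carry extra ribosomal DNA, so equal DNA loads need not contain equal numbers of genomes, and equal times need not mean equal divisions. Neither is likely to supply a fourfold increase, especially as copper would tend to slow division. The chromosomal band and bud scar counts provide the appropriate checks.

The result would support the conclusion that CUP1 circles accumulate with age and that copper increases the scored species about fourfold, while levels in young cells remain below detection in either medium. It would not by itself establish that transcription is responsible, that the effect is specific to CUP1, or that copper increases formation rather than retention or replication of circles.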